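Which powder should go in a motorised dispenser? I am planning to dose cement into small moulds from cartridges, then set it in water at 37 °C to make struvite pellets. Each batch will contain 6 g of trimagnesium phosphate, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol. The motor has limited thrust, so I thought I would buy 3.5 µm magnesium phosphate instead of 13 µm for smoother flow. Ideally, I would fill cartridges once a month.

Buy mostly the 13 µm grade. A complete switch would more than double the load on your motor and leave you roughly a tenth of the struvite at day three. You would get extra dittmarite, with no reduction in unreacted powder.

Try the straight coarse paste first, in a narrow cartridge with a wide nozzle, since that geometry lowers the thrust needed. If the motor struggles, weigh out 4.5 g of coarse and 1.5 g of fine powder and keep your other amounts. You surrender some struvite, but the freshly mixed paste takes about two thirds less force and stays together better underwater. With that blend, a 10.6 mm bore and 3 mm outlet need around a tenth of the force of a 13.6 mm bore and 2 mm outlet.

Monthly filling is the catch, because the blend becomes four to five times harder to push over that time. Drying the powders and glycerol beforehand might help, so age a cartridge made that way and try it in your dispenser. Until one passes, fill blended cartridges on the day you use them.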